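Dear student,

Would you expect a longer winter to deepen a fly's dormancy? In female fruit flies kept cold, yolk becomes scarce by about the third week and then reappears at the same temperature. The arrest probably loosens with time.

Or consider a drug that neutralises acidic pockets within cells. A virus can reach its usual yield under continuous treatment, yet fare badly when the drug arrives suddenly during replication, perhaps because the cells have had no time to compensate. In neither case does longer treatment guarantee more effect.

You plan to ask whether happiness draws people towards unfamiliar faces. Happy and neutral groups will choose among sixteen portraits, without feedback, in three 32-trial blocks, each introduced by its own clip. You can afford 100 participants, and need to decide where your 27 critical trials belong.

Your session keeps reapplying one stimulus, which is just when responses tend to ebb. The clips are your winter, and late choices may slip free of them, leaving you with a misleading null.

We don't know why, but further clips can refresh reported mood while their pull on choices weakens steeply. Nine critical trials per block might lose a third to a half of your effect, requiring roughly two to four times the participants. Put all 27 after the first clip, add five fillers, and preregister that comparison. Save your secondary questions for the later blocks.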